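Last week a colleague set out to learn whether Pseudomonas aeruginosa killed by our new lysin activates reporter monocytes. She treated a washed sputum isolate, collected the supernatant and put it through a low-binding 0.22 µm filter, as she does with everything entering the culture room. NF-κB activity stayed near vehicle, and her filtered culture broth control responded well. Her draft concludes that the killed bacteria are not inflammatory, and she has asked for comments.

The draft supports a claim about filterable material only. Filtration can wipe out the response to lysin-killed bacteria, perhaps because the enzyme holds their inflammatory components in aggregates. A low-binding membrane would still stop those by size. The broth never met lysin, so its response does not settle the matter.

She should prepare another batch and make unfiltered supernatant her main sample, with a filtered aliquot beside it. She should also keep some unspun lysate in case centrifugation removes activity. To protect the monocytes, she should plate 100 µL of each, neutralizing the enzyme, and proceed only if nothing grows after at least one night at 37°C. Colonies would call for more lysin, longer treatment or fewer bacteria.

All three fractions should then be resuspended and assayed together, with vehicle, enzyme-only and viability controls. If processing lowers the response, her conclusion must come from the less processed material. Little is known about how many lysins behave this way, and the comparison will show whether ours does.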